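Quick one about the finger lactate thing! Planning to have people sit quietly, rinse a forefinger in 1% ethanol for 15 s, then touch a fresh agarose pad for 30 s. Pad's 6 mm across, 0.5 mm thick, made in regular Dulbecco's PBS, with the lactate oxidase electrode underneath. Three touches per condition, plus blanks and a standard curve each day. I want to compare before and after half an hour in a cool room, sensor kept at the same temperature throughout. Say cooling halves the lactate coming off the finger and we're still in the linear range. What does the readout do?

The pad collects whatever lactate leaves the finger during the touch. With the same pad volume and contact time, half the delivery gives half the concentration in the gel. The sensor temperature is held steady, so the enzyme should respond in the same way before and after cooling.

I did wonder whether acidic sweat could shift the pH of such a small pad and change the enzyme's activity. The pad is about 14 µL, though, and regular Dulbecco's PBS has roughly 10 mM phosphate, so you have around 140 nmol of buffer. A resting fingertip should supply something like tens of nanolitres of sweat over that area in 30 s. Even 100 nL at 20 mM lactate is only 2 nmol, and most of that arrives as the lactate anion. If it all came as acid, the pH would fall by only a few hundredths of a unit, far too little to matter for lactate oxidase. The rinse removes surface residue, and using a fresh pad means nothing builds up between touches.

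So the blank-subtracted signal should drop to about half its pre-cooling value, read at the same time after each touch. The raw reading will fall halfway towards the blank, and that day's standard curve will give you about half as much lactate collected.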